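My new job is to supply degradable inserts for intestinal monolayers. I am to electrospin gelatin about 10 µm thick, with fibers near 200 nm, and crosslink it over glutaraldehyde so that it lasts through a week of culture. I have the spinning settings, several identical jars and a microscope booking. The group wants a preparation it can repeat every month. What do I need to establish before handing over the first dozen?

A hasty sign-off would count any membrane that survives in buffer as a success, even one whose fibers had melted together in the damp vapor. I need to see its structure too.

I have an alternative to bare mats. Spun onto about 175 µm of polyvinylpyrrolidone (PVP) fibers, thin gelatin comes through one to two hours of room-temperature vapor with its fiber shape and diameter preserved. The PVP ends up as a brittle film that I can use for mounting and then dissolve.

If the PVP acts by drawing water away from the gelatin, foil should be a poor substitute. If the exposure is simply too short to do harm, bare mats should look just as good. I will therefore spin bare, foil-backed and PVP-backed pieces together, jar them separately, and compare fiber diameters and pore areas before crosslinking, after it and after washing.

I will use 90 minutes over 25% glutaraldehyde, since backed gelatin then lasts beyond a week in saline, which an hour does not achieve. I will supply bare mats if they remain fibrous and mount undamaged, and otherwise turn first to PVP.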